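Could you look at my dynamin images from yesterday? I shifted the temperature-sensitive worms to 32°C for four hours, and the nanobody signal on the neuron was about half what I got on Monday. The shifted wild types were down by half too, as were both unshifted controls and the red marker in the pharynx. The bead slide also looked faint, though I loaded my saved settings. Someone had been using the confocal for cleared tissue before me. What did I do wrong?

Probably nothing. I can't see the images here, but faint beads and equally dim controls point to the microscope.

- Check the objective first. Cleared tissue users often move the correction collar, which saved settings usually won't restore. Reset it for your coverslip, clean off any residue and use the correct immersion medium.
- Reimage the beads. If they are blurred or stretched in z, suspect the objective again. If they are sharp but dim, ask the facility to check laser power, filters and pinhole alignment.

Compare yesterday's worms only with yesterday's controls. Everything fell about equally, so there is no obvious dynamin effect, but repeat the shift once the beads match Monday's. A quick bead image before each session will catch this early.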